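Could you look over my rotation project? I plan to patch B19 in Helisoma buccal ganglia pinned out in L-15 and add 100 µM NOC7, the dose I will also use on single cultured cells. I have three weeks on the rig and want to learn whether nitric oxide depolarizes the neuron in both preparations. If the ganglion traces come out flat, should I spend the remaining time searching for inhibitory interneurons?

Spend it first on the ganglion's nitric oxide synthase. That enzyme's activity hides the depolarization you will see in single cells, so flat traces would give you no evidence for an interneuron. Soak the ganglia in 1 mM L-NAME plus 100 µM 7-nitroindazole for 1 to 2 hours, then repeat 100 µM NOC7. Expect B19 to depolarize by about 3 mV. Whether the masking works within B19 or through other cells is unsettled, but the treatment works either way. Order both inhibitors now and put that experiment in week one.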